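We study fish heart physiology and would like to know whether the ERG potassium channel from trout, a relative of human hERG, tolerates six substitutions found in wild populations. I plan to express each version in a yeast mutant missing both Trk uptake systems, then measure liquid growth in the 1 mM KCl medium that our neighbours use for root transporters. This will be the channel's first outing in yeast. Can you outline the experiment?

Begin by finding where the reference trout channel rescues. Human hERG does so at 5 and 10 mM KCl but not below 2 mM, so a transporter medium can hide a working channel. That finding is from a single strain, and it varies between labs.

Expand reference-channel and empty-vector cells with 100 mM KCl and rinse them thoroughly in pure water. Compare replicate growth rates in your own medium across 0 to 100 mM, with several steps between 2 and 35. Both should grow similarly at the top, which confirms health alone. Look for the greatest repeatable advantage while the vector stays flat.

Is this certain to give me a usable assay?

No. The human values aren't established for trout, and your channel may not rescue at any concentration. Growth alone also wouldn't prove conduction, since an overexpressed protein might increase uptake by other routes. Test a nonconducting version with similar expression and surface levels at your chosen concentration.

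If the reference consistently outgrows both negatives, compare the six substitutions with those three controls there. If it never does, examine expression and move to a different functional assay.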